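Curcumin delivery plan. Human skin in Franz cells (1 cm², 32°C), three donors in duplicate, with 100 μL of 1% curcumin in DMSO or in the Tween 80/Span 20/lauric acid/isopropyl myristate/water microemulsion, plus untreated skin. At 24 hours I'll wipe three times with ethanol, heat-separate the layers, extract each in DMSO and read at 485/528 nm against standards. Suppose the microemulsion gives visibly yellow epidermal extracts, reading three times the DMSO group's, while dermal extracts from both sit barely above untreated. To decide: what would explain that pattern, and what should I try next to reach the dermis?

Untreated skin cannot reveal fluorescence contributed or released by a vehicle, so a false epidermal advantage is conceivable. However, that background would have to supply about two thirds of the microemulsion signal. These ingredients absorb very little at 485 nm, and the small amounts left after wiping would hardly turn an extract yellow. Curcumin is much the likelier source.

A second unseen step is the wipe, since formulation left in furrows and follicles would count as epidermal uptake. The dose is 1 mg, and a few micrograms per milliliter can tint an extract, so even a small residue could contribute. Three ethanol wipes should remove most loose material, but the epidermal reading still combines any remainder with curcumin in the stratum corneum and living layers. It therefore cannot establish delivery to living cells.

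Finally, dermal curcumin could be underestimated, because water carried into the DMSO quenches its fluorescence and 485 nm lies well off its absorption peak near 430 nm. A severalfold loss is possible, but it is unlikely to conceal a dermal load comparable to one that visibly colors the epidermal extract. Spiking untreated dermis before extraction would establish recovery and the detection limit.

The likeliest explanation is that the microemulsion improves partitioning into the outer epidermis, where curcumin stays. With a logP of about 3 and very low water solubility, it favors stratum corneum lipids over the watery tissue beneath, so extra loading gives little onward transport. The next experiment should apply the same microemulsion to microneedle-treated, tape-stripped and intact skin, with blank vehicle, excitation near 430 nm and sampling of an albumin-containing receptor fluid. Tape stripping the intact group afterward will locate the depot. If opening the barrier raises dermal levels, microneedle pretreatment is the practical route. If it does not, release or aqueous solubility is limiting, favoring a cyclodextrin complex or dissolving microneedles that reach the dermis.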